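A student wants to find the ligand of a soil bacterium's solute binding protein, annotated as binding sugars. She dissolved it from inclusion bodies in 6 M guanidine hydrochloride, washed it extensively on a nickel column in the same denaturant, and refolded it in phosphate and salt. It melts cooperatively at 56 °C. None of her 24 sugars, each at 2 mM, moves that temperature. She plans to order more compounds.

**1. How do flat screens arise?**

Often the panel lacks the ligand. However, a protein purified in its folded state can retain a host metabolite and miss its true ligand, so it needs exhaustive dialysis and a repeat screen.

**2. Does that apply here?**

No. Her protein was washed while unfolded, which removed anything held in the site, and the refolding buffer supplied no sugars.

**3. What should she do next?**

She should order the compounds as planned, covering the remaining sugars before other classes, and confirm any hits by calorimetry.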